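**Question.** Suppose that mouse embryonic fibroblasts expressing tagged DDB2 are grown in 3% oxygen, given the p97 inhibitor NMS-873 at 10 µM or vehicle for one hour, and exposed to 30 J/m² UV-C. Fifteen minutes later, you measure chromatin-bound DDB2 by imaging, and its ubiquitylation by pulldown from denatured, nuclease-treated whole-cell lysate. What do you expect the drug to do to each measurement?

**Model answer.** An exit route is closed well before the event being measured. Where a tag is reused, this has opposing effects: tagged molecules last longer, but fewer tags come back for fresh use. A sudden response is especially exposed to the second effect.

The tag here is ubiquitin, and most DDB2 conjugates have yet to form when the drug arrives. For an hour, ubiquitin can collect on other p97 substrates. Chromatin-bound DDB2 should rise, since extraction is blocked, but its smear could weaken. Treating the brighter image as evidence of more ubiquitylation could therefore get the direction wrong.

In human cells, this pretreatment can strongly suppress UV-induced DDB2 ubiquitylation, as MG132 can, probably because the shortage of free ubiquitin outweighs the trapping of conjugates. Findings are mixed across laboratories, and in mouse cells this is only a suspicion.

To settle it, include unirradiated cells for both treatments, divide ubiquitin signal by recovered DDB2, and normalize to unirradiated vehicle. Examine XPC ubiquitylation and free ubiquitin too, since a fall in both would support depletion. If the drug lowers the response, measure it without inhibitor, using a short time course to find the peak.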